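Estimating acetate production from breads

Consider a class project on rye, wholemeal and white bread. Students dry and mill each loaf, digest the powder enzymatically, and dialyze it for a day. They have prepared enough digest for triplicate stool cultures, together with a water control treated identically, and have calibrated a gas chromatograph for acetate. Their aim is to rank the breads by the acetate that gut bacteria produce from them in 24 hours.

The ranking requires two measurements from every culture, the first taken immediately after inoculation. Dialysis does not guarantee an acid-free digest, and one bread may bring in more acetate than another.

Centrifuge the initial samples promptly, freeze the supernatants, and analyze them with the final ones. Then calculate:

Bread effect = (final − initial acetate with bread) − (final − initial acetate in the control).

Imagine that rye rises from 12 to 30 mM, wholemeal from 3 to 26 mM, and the control from 2 to 8 mM. Endpoint subtraction favors rye, at 22 against 18 mM. The true net effects are 12 and 17 mM, so the order reverses. Replication cannot expose the error, because every rye culture receives the same extra acetate.

Report the initial concentrations and the uncertainty of each effect. Intermediate samples help to reveal any rise followed by consumption. How often digests retain acids is poorly established, so students should check their own by assaying uninoculated digest and multiplying by its fraction of the culture volume.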